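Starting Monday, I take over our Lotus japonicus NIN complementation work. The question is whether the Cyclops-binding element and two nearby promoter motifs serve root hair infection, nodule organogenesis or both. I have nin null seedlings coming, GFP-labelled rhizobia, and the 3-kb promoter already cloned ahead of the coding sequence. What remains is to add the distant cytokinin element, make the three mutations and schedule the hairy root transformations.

The choice that matters most is how much DNA I take around the cytokinin element. A 1-kb piece would be easy to clone and would give some rescue, but I should expect only about half as many root systems with infected nodules as with 5 kb. On that weak backbone, mutating the Cyclops-binding element removes nodules along with threads. With 5 kb, nodules can still form. The convenient clone would therefore mislead me about the very thing I am asking.

First, I will amplify about 5 kb, covering the 472-bp core with roughly 2.4 kb upstream and 2.2 kb downstream, and fuse it to the promoter.

Second, I will validate the intact construct beside wild-type and empty-vector controls. For each process, rescue is the number of transgenic root systems showing it divided by the number scored. Threads and nodules both need to approach wild type before I build the mutations, because threads can look fine while nodulation lags.

Third, I will count all nodules, count those containing GFP bacteria, and confirm by sectioning. Total minus infected gives uninfected nodules, my evidence of organogenesis without infection.

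Fourth, any mutation that abolishes both processes gets retested with a longer enhancer fragment before I call the motif essential for both.

Fifth, if I can obtain a mutant background that forms nodules but is defective in infection, I will cross-check the infection effects there.

I should remember that 5 kb is a working choice based on limited hairy root evidence. It is no proven minimum, and whether the flanks add binding sites or better spacing is unresolved. Even this transgene can overstate a requirement, since losing the Cyclops-binding element at the native locus reduces root hair threads without eliminating them. I will test the endogenous sites before describing any motif as absolutely necessary.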